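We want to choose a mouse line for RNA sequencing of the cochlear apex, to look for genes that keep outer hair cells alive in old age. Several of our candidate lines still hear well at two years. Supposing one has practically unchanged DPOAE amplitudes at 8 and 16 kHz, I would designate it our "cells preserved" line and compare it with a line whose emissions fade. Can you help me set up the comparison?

Grouping by amplitude is customary, but it could put a badly depleted line in your "preserved" group. Well-hearing old mice that lose outer hair cells from the apex can keep near-youthful DPOAEs with half or more missing locally. Expression differences could then reflect missing cells. Before sequencing, fix and label one cochlea per mouse, and count outer hair cells over 100 μm at each place you will sequence. Calculate 100 × count / the same line's 2-month mean at that place. Assign both groups from those percentages.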